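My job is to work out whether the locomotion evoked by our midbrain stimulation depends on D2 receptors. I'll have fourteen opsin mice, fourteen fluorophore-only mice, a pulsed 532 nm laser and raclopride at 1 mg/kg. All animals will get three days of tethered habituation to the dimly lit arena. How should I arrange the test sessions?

Novelty-driven running is the usual worry, but habituation should take care of that.

What catches my attention is that I'll be delivering one cue to animals in two quite different states. A test under easy conditions can miss an influence that emerges under pressure. Cell biologists meet this with splicing inhibitors, whose suppression of stress granules can't be seen until the cells are stressed.

For me, the laser could seem irrelevant until raclopride is on board. Drugged mice can move more during illumination without any opsin, maybe because the flashes wake them a little. I'd read that as stimulation escaping blockade.

So a flat drug-free control won't do. All 28 mice get vehicle and raclopride in counterbalanced order, with a washout and matching off, on, off blocks. I'll take light-on minus baseline distance per minute and examine the controls first, keeping treatments separate. The group × drug × phase interaction will test attenuation. I'll write that the effect survives only if opsin mice reliably gain more than controls under raclopride.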